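**Dosing gold conjugate in same-antibody lateral flow tests**

When a sandwich strip gives a faint line, the natural response is to add detector. But when one monoclonal both captures and detects, more can give less signal. In lumpy skin disease virus strips using antibody 2F10 passively adsorbed on 24–36 nm gold, the line weakens as conjugate rises from optical density (OD) 0.5 to 2. More antibody per particle also weakens it. This happens despite twice-washed conjugate and a multivalent target. Within that range, these strips work best at OD 0.5 and 0.5–1 times the minimum loading that stabilizes gold against salt.

The decline depends on the capture antibody paired with the detector. With 2C6 capturing a different epitope, the same detector generally gives more signal as loading and OD rise. A likely but unproven explanation is that gold-bound detector masks the epitopes needed for capture, although leftover or shed free antibody could also block them.

Results differ between labs, for unknown reasons. Same-antibody foot-and-mouth disease virus strips show a similar decline, but same-antibody strips using one Salmonella clone improve with more conjugate until background limits them to OD 4–6. Treat neither direction as the norm. The effect on detection limits isn't established, and don't assume that clinical samples, covalent conjugates or different clones with overlapping epitopes are exempt.

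Use a pair against distinct epitopes when one gives clean blanks. For lumpy skin disease virus, capture with 2C6 and detect with 2F10 on 32 nm gold, loaded at 20 µg per mL of OD 1 gold and applied at OD 3. Expect about three times the best same-antibody signal. Keep that orientation, because 2C6 as detector gives strong nonspecific signal. On this two-antibody strip, raise capture from 1 to 2 mg/mL to roughly triple the signal again. Pairs need titrating too: a two-antibody exosome strip gives much more signal at lower loading, possibly by avoiding aggregation.

Titrate loading and OD together, in both directions and with blanks, using 0.5, 1, 1.5 and 2 times the minimum stabilizing loading. Span roughly OD 0.5–8 at a fixed volume, since the best OD also depends on the volume per strip. Check the spectra, as gold at half loading can aggregate.

To check your own strip's direction, run half, current and double OD at fixed volume, in duplicate, with blanks and a weak positive in real matrix. Confirm any change with serial antigen dilutions. Add conjugate only if the line strengthens and the blanks stay clean, and use less if it fades.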